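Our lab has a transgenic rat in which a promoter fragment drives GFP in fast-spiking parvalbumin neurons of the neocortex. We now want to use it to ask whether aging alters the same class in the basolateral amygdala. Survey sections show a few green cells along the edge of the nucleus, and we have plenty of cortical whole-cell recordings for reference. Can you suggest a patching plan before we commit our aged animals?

Use young adult rats first to test whether those green cells match the amygdala's own parvalbumin population. A promoter fragment can be active in different cell types in different structures, and a few cells at the edge of a nucleus should raise that possibility. Simply broadening your cortical limits could leave you studying aging in the wrong neurons. The mouse line G42 illustrates the risk, since it labels fast-spiking cells in neocortex but adapting cells with about a third the maximum rate in piriform cortex. I cannot say whether your rat does likewise, and some sparse lines retain their usual firing.

1. Immunostain amygdala sections for parvalbumin. Compare the number and location of stained cells with those of GFP cells, and score their overlap.

2. Begin each recording with 5–10 pA pulses and calculate resistance. The step in pA is 1,000 times the desired change in mV divided by resistance in MΩ. A 4 mV change thus takes 10 pA at 400 MΩ but 50 pA at 80 MΩ. Keep increments fine near rheobase, and acquire at about 50 kHz to capture narrow spikes.

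3. Include green cortical neurons from the same coronal slices. If they resemble your reference recordings, unusual amygdala responses probably do not come from damage or technique.

4. Build a local benchmark using a validated parvalbumin Cre rat, or filled amygdala interneurons that later stain positive. Extract input resistance, time constant, rheobase, half-width, maximal frequency, sag, last/first interspike interval ratio and interval variability. Pool benchmark and GFP cells, turn each feature into z-scores, and cluster with Ward linkage.

5. Stain the recorded GFP cells too, so that their firing can be tied to marker expression.

If they express parvalbumin and mingle with the benchmark, proceed to the aged rats. If they form their own cluster, target the aging experiment with the broader label or with staining after recording.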